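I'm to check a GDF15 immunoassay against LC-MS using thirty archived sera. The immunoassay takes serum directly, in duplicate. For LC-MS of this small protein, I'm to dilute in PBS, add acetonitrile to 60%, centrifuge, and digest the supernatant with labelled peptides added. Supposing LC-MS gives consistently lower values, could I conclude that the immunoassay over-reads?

Only one of these methods throws material away before measuring. Whenever that happens, a shortfall may reflect what survived handling, because the detector cannot distinguish lost from absent. Zinc-induced bundles of the protein vimentin barely show on electron microscope grids, probably because they fail to stick or are rinsed off, though an unwashed slide shows them clearly.

My supernatant could be that empty grid. GDF15 in the precipitate would depress the LC-MS values, the peptides would arrive too late to compensate, and I'd blame a possibly sound assay.

With PBS, I should expect such loss. Added salt shifts the precipitation of small proteins to lower acetonitrile percentages, although the reason isn't known. The 60% setting spares them when the diluent is water. I'll therefore add 50 µL of water and 150 µL of acetonitrile to 50 µL of serum, and nothing else. I'll also spike intact GDF15 into paired preparations, one before precipitation and one after, and use their ratio to judge how much of any disagreement is my own loss.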